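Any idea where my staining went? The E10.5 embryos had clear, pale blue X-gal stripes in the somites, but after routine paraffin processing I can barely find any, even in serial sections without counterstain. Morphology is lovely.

It most likely dissolved during processing. The blue X-gal product is somewhat soluble in xylene, and long alcohol and hot wax steps add to the loss, so a routine schedule can strip a pale signal while preserving morphology. Thin sections also contribute, because a stripe seen through a whole somite has very little colour in a 5 µm slice.

To tell these apart, look at any tissue left in the block under a stereoscope. If the stripes are still there, cut at 15 to 20 µm. If they're gone, you'll need new embryos, as the enzyme won't have survived for restaining.

Next time, stain longer to build up the colour, photograph the embryos, and postfix overnight in 4% paraformaldehyde at 4°C. Then I'd skip wax altogether. Sink them in 30% sucrose, embed in OCT, cut 20 to 30 µm cryosections and use an aqueous mountant. Vibratome sections at 50 µm also show faint somite stripes well.

If you need paraffin, leave out xylene and tell any histology service explicitly. From 70% ethanol, go through 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. Alternatively, process by hand, with about 10 minutes per ethanol, Histo-Clear just until translucent, and three 20 minute wax changes. Dewax briefly without xylene, avoid xylene-based mountants, and try one embryo first, checking its colour after each step.

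Before discarding your current slides, try darkfield, which can reveal traces of X-gal product as pinkish crystals that are nearly invisible in brightfield.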